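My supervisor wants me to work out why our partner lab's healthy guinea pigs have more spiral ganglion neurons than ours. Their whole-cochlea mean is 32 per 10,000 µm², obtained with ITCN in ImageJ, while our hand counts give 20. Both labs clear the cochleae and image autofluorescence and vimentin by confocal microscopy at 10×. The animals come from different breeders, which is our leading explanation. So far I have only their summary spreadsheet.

Before looking into breeders, I should account for the ratio. Dividing 32 by 20 gives 1.6, about the excess expected when ITCN runs at threshold 0.0. Of its two versions, the official ImageJ one is reportedly stuck at that value, and correct cell dimensions do not cure the surplus detections.

My first job is to ask where they got their copy and request a screenshot of its settings. If no threshold appears, I will assume zero and ask for a recount at 0.1 using UC Santa Barbara's version.

Failing that, I can estimate 0.63 × 32 ≈ 20, which would leave no gap to explain. I must not make that adjustment if they already used 0.1, or trust it for a particular section or turn.

The multiplier has a small evidential base, so I will also request some outlined images spanning all turns and count them blind. The ratio of my sum to theirs would then replace it. My summary will document their software, its threshold and whatever scaling I applied.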